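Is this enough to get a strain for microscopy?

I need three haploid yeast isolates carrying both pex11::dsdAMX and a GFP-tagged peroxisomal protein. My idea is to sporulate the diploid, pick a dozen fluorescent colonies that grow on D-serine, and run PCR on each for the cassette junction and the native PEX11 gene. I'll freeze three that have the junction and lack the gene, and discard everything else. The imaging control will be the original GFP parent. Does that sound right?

Yes, that will do the job. D-serine scoring of dsdAMX becomes a concern when the plate result serves as the final genotype, because wrongly classified progeny then enter the analysis. In your scheme, the plate only supplies candidates, and every isolate you keep has been tested for both alleles by PCR. A wrong pick gets discarded, and a missed deletion strain costs you nothing as long as you find three others. Pick your dozen, freeze three confirmed isolates, and image them alongside the GFP parent.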